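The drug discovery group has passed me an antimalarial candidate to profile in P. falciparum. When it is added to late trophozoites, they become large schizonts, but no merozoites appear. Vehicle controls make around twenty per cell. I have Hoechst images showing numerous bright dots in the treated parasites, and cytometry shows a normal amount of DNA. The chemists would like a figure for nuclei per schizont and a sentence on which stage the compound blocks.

Replication looks intact, but I cannot turn those dots into a number of nuclei. This parasite keeps its envelope while its chromosomes separate, and it completes the last nuclear division during segmentation. A compound that stops that division could leave a nearly normal dot count in roughly half as many nuclei.

I'll repeat the treatment and smear both arms for Giemsa every two hours, going beyond control maturation in case the drug merely slows things. From one late sample, I'll tally Giemsa nuclear bodies and Hoechst foci independently, using the same bins. A cutoff of ten would be too low here, so I'll use mature controls to choose one that generally takes the final division to exceed. Those segmented controls must also give similar counts with both stains.

If treatment empties the top Giemsa bin while many cells keep high focus counts, I'll report a pattern consistent with blocked final division. If both counts hold up, segmentation alone is likelier. This approach is unproven for my system, and crowding could lower the Giemsa count, so either claim needs envelope imaging.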